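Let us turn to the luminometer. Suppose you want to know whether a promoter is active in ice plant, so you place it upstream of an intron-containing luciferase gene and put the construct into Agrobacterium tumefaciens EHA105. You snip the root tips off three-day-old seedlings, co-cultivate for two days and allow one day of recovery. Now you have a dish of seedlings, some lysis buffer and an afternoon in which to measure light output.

A quick reading from the cut roots could make a working promoter look dead. In young ice plant seedlings, EHA105 gives expression mainly in cotyledons, and roots show none by GUS staining. The cut helps more seedlings become transformed, but it does not tell you where they will express. So make your lysate from cotyledons alone, since adding the rest probably dilutes the signal. The evidence here is narrow, so confirm the organ by staining a few whole seedlings given intron-containing GUS alongside your experiment.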